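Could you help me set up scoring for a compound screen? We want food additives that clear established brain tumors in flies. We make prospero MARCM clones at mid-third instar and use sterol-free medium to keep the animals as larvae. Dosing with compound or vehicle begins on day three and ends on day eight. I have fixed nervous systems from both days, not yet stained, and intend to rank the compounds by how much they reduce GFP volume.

Rank them by the number of tumor neuroblasts remaining. After a chase this long, many late-induced prospero neuroblasts look quiescent and no longer show GFP, yet retain Miranda. Even vehicle-fed tumors may seem to regress, and a compound that only deepens arrest could look curative.

1. Stain both collections for Miranda, GFP, DNA and phospho-histone H3, and image entire nerve cords.
2. With green hidden, find contiguous clusters of surplus Miranda-positive cells and count every member, accepting nuclear staining. Leave out solitary neuroblasts at the positions seen in uninduced larvae of matching age and diet.
3. Restore green and divide GFP-positive cluster cells by all cluster cells. Do this for every compound and day, because treatments may affect labelling differently.
4. Shortlist compounds whose Miranda counts fall below both vehicle and the day-three baseline, then test them for death and differentiation. Steady counts with fewer mitoses point to arrest.

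The cluster rule has not been confirmed by independent lineage tracing. Check that it matches GFP on day three and finds no clusters in uninduced animals.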